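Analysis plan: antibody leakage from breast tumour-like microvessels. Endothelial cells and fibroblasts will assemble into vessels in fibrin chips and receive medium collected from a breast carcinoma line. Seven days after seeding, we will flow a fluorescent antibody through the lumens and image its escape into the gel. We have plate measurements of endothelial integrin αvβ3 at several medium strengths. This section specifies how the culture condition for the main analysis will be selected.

Selection will require altered vessel shape and reliable day-seven passage of 70 kDa dextran. Integrin signal will not decide, because it keeps rising at half strength and above, where distorted networks perfuse unreliably. Our default is one-third conditioned medium from 48 hours. Because that limit rests on qualitative evidence from one colorectal line, we will also test one-quarter. Supplemental VEGF and FGF will stop at 24 hours, controls included, as this schedule supports the default dose. Continued supplementation can yield open unconditioned vessels, so we will pilot both schedules with and without conditioning.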